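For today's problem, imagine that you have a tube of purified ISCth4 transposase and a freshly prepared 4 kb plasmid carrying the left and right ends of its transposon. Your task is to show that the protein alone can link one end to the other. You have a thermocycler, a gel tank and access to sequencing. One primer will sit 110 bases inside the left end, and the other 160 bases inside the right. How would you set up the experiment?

Begin by turning that circle into a line. Choose a restriction enzyme that cuts once, well away from the ends, their flanks and the region you'll amplify. Why bother? Because this transposase makes detectable junctions on linear donor, whereas the very same plasmid, supercoiled, gives you none. Skip the digest and a healthy enzyme looks dead. Perhaps supercoils get in the way, or perhaps the circle needs opening. That question is open, but cutting takes care of both.

Now give 500 nanograms of your DNA 18 hours at 37 degrees with 500 nanomolar protein, in 100 microlitres containing 5 millimolar magnesium acetate. Set up two more tubes with linear DNA, one whose donor lacks an end and one whose enzyme is inactive.

Even now, joining is inefficient, so amplify 5 microlitres of stopped reaction for 35 cycles, with your primers facing outward. Expect 270 base pairs plus a short spacer, among unrelated bands. Many clones may be false leads, so pick a couple of dozen from that band, and claim joining only when sequencing shows both ends around a spacer from the flank.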